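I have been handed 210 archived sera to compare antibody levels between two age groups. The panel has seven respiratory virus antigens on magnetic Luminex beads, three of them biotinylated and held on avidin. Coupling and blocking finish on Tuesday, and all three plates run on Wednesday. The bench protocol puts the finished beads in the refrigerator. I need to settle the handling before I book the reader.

Would these beads need freezing? That matters when a batch supplies weeks or months of assays, because less stable antigens, especially those captured on avidin, can drift up or down at 4°C. For such a schedule I would put single-use aliquots at −80°C straight after coupling.

My plates all run the day after the beads are finished, so that slow drift has no time to develop. I will refrigerate them overnight in storage buffer, away from light, and run Wednesday's plates with the usual controls.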